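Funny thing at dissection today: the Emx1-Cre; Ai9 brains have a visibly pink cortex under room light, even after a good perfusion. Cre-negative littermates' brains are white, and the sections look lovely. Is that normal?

Yes, that's normal. Ai9 expresses tdTomato very strongly, and Emx1-Cre turns it on in most excitatory neurons and many glia of the cortex and hippocampus. That much protein absorbs enough green light to look pink by eye, and perfusion won't remove it because it's inside the cells.

Carry on as usual, storing the tissue in the dark. The color even makes a handy check at dissection: a brain that is uniformly pink, including the cerebellum and brainstem, suggests germline recombination, which can occur with Emx1-Cre. Your pink cortex is the expected pattern.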